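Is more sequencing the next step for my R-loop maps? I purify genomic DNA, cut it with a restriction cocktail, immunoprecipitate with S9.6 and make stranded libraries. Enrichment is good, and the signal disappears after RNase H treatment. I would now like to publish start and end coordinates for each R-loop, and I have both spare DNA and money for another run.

Your restriction cocktail sets most of those peak edges, and deeper sequencing will only locate its sites more precisely. Spend the money on new libraries from DNA treated with mung bean nuclease (5 U in 100 µl, 37 °C, overnight). This enzyme digests the looped-out strand and severs the hybrid–duplex junction, leaving most hybrids available for capture. Resist swapping in S1, which tends to misplace ends and reproduce strand-specific maps poorly. Then purify, sonicate and immunoprecipitate, and report read-start pileups as boundaries averaged across cells.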